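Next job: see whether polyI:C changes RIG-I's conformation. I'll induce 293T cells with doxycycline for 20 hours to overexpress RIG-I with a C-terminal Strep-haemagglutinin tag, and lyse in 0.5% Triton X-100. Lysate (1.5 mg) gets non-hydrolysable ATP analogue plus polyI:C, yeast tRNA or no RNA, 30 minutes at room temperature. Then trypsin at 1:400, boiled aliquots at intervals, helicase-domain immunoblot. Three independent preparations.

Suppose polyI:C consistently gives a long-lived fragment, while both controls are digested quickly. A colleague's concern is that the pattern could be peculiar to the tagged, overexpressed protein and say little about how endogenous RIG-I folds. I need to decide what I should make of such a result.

Let's put the three digests side by side. Each contains the same tagged protein at the same abundance, with the same ATP analogue. A tag or overexpression alone therefore cannot explain a fragment that persists only with polyI:C.

For your colleague's concern to change the conclusion, the construct would have to acquire an RNA response that native RIG-I lacks. The tag does adjoin the C-terminal RNA-binding domain, but a short tag is much more likely to weaken binding or alter a terminal cleavage than to create a selectively protected helicase fragment. Overexpression could produce some misfolded protein, but that should appear in all three conditions. Protection also fits the established way RIG-I closes its helicase and C-terminal domains around duplex RNA.

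We might also ask whether polyI:C simply slows trypsin. The tRNA control makes a general RNA effect unlikely, and similar digestion of bulk protein on the stained membrane would confirm that. Bound RNA can cover cleavage sites as well as rearrange domains, so we cannot apportion protection between those two effects or infer release of the signalling domains.

We should take the result as good evidence that polyI:C puts RIG-I into a distinct, protease-resistant, RNA-bound state, consistent with the expected conformational change. Endogenous RIG-I very probably behaves the same way. Repeating the digest with interferon-treated cells lacking the construct would extend the claim directly, but you do not need that to accept this result.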